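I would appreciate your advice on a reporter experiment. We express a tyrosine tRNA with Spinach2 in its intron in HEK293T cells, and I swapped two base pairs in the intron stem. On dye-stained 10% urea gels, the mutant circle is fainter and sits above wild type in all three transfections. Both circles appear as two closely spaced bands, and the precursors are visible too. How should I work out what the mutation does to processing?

Settle the cut positions by sequencing first. Band height cannot do that job, because substitutions can slow a circle whose junction is unchanged, and a doublet can yield a single junction sequence. Meanwhile, describe the slowdown as unexplained, and leave out even "consistent with altered cleavage."

1. Predict both circles using the normal cleavage sites.
2. Perform RT-PCR with divergent primers. Products spaced one circle length apart support circularity.
3. Sequence several clones per construct, or each excised band, since bulk reads can hide a minor product.
4. Compare the reads with the matching precursor, looking for added exon or missing intron bases. If the junctions agree, report no detectable change in splice sites and propose folding or base modification as untested explanations.

Treat the faintness as a separate question. Calculate circle / (circle + precursor) in every replicate lane, and check both species against a loading control, because precursor decay inflates that fraction. Finally, stain precursors transcribed in vitro with the aptamer dye and then a total RNA stain. A lower dye-to-total ratio in the mutant suggests misfolding that would confound your efficiency estimate.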